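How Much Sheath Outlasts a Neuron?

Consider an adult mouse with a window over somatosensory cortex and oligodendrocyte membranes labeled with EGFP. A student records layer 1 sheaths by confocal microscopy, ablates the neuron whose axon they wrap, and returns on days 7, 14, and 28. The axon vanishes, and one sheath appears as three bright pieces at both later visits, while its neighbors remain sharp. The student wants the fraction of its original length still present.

Adding the three pieces would probably overstate myelin loss, because thin membrane below confocal detection may still join them. Neither sharp neighbors nor recurring gaps exclude this, as the dimming is specific to affected sheaths. Repeat the series using two-photon excitation at 920 nm. Measure through faint bridges, omit only receded ends and signal-free gaps above about 1.5 µm, and divide by baseline length. Meanwhile, regard the confocal value as a likely minimum. Support for this bias is qualitative, so compare both modes on degenerating and healthy sheaths during one visit.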